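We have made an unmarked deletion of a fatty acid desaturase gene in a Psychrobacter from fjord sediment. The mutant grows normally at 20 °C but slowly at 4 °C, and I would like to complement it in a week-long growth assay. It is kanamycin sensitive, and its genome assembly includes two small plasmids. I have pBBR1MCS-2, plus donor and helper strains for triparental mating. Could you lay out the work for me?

Start with a shuttle that has a native Psychrobacter replicon, and test it empty before cloning. In this genus pBBR1MCS-2 can fail to replicate, despite being a broad-host-range vector. If that applies to your isolate, optimizing the mating will never produce true transconjugants. The evidence for failure is limited and laboratories differ, with the plain vector working for complementation in at least one strain, so let your own mutant decide.

1. Obtain a shuttle with a Psychrobacter replicon, an E. coli origin, a suitable marker and an origin of transfer. The vector pPS-BR suits triparental mating. Check that your chosen replicon is not closely related to either resident plasmid, since they could be incompatible.

2. If you cannot get one, amplify the replication gene, promoter and origin from a Psychrobacter plasmid unrelated to those two. Insert the module into pBBR1MCS-2, leaving its replication, mobilization and resistance functions intact.

3. Mate the empty shuttle into the desaturase mutant, with plain pBBR1MCS-2 alongside. Use plates that select for the plasmid and against the E. coli strains, and plate each parent alone as a control.

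4. Divide transconjugant counts by viable recipient counts. If only the shuttle gives colonies, replication is the likely barrier. If both do, either can go forward. If neither does, check transfer by mating the donors with a known permissive host, then examine selection, restriction barriers and other replicons.

5. Streak candidates to purity, confirm that they are Psychrobacter, and recover the plasmid. Check by digestion or sequencing that it is intact.

6. Grow them without antibiotic for a week under your assay conditions. Plate without selection and patch onto selective agar. Retention is the number of resistant colonies divided by the number tested.

7. Clone the desaturase gene with its promoter into a well-retained backbone. Compare growth at 4 °C with that of the mutant and the parent, each carrying the empty vector.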